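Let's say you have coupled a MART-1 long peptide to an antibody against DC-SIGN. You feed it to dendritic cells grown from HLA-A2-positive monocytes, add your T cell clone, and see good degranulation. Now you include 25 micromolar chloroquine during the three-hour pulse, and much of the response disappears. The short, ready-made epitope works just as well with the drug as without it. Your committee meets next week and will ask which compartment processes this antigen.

Before you answer "endosomes," stain for HLA-A2. That chloroquine treatment can lower it, and your short peptide may never tell you, probably because you added enough to saturate the clone anyway. Scarce processed peptide has no such cushion. The evidence here is thin, so check your own cells.

Match dose, time and activation state, subtract background, and divide drug by vehicle, donor by donor. Repeat your peptide control, too, diluted to the conjugate's response level. If HLA-A2 falls, you can say "chloroquine-sensitive," but you cannot separate poorer processing from poorer display.

How do you get a route, then? Use epoxomicin, MG132 and a cathepsin S inhibitor, verifying that HLA-A2 and viability hold. If both proteasome drugs inhibit, suspect the cytosol and confirm by blocking TAP.

And do all this twice, with and without 100 nanograms per milliliter of LPS, given together with the antigen. TLR4 signaling can make presentation depend on a proteasome it previously did without. You may owe your committee two answers.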